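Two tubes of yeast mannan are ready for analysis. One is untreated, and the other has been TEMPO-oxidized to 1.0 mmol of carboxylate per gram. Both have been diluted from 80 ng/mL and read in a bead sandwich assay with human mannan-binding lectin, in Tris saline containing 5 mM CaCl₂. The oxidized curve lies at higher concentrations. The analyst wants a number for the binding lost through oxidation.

A reading arises when polymer is both captured and detected. For curves of similar shape, write signal = blank + F(k × c), where c is concentration and k combines both events. Matching blank-corrected signals means matching k × c, so:

R = c(oxidized)/c(native) = k(native)/k(oxidized).

Treating R as a fixed property assumes that the buffer affects both polymers alike. Here that can fail, because extra calcium can raise k(oxidized) without moving k(native). The top dilution contains only 0.08 µM carboxylate, which rules out bulk calcium depletion but says nothing about local association, screening or conformation. The useful decomposition is therefore:

R(5 mM) = R(plateau) × [R(5 mM)/R(plateau)].

The bracketed factor is the part that calcium reverses. Separating the factors requires a series.

1. Make 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4, with 5, 30 or 100 mM CaCl₂. Use each throughout capture, washing and detection.
2. Dilute both polymers twofold in every buffer, continuing well below 3 ng/mL to escape native mannan's saturation.
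3. Subtract each buffer's blank, and verify that EDTA exceeding the calcium abolishes binding.
4. Calculate R at each level, and check whether it falls while the native curve stays put.
5. Take the main result from the lowest level on R's plateau, adding levels if required. Expect recovery from 30 mM upward to be partial, and report all values.
6. Compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl. These match in ionic strength because CaCl₂ contributes three times its molarity. Equal recovery suggests general screening.

The mechanism is unsettled, and the evidence is limited to one lectin and one mannan type. The remaining gap is not an affinity per residue, and attributing it to fragmentation requires size-exclusion chromatography with light scattering. For physiological conclusions, also measure near 1.2 mM free calcium.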